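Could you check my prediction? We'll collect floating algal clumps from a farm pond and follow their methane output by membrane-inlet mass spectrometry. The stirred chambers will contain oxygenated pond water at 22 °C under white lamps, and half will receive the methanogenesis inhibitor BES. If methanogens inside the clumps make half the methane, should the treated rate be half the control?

That forecast assumes that the blocker leaves every other contributor alone. Where it doesn't, their changes are folded into the target's apparent share. In binding assays, an unlabelled antibody fragment can displace a peptide-bearing tracer even from cells nominally without its receptor, possibly by competing for nonspecific contacts. Subtraction then inflates receptor binding.

Your equivalent of that supposedly fixed background is methane from the clumps' other inhabitants. If treatment raises it, your error will be an underestimate, and you could overlook the methanogens altogether.

There is a specific reason to suspect this. BES can stimulate methane production in illuminated, oxygenated lake water, sometimes many-fold without detectable methanogen activity, perhaps through photosynthetic bacteria. Whether pond clumps behave similarly needs checking, so I wouldn't promise a halving. Even perfect inhibition might leave the rate unchanged or higher.

Run at least three chambers per treatment, in light and darkness, monitoring oxygen and comparing slopes with two-sided tests. Faster production with BES would demonstrate stimulation, while equal rates would remain ambiguous. Measure transcripts of the methanogen gene mcrA in matched untreated clumps at the start and end. If expression accompanies a decrease under BES, conclude that methanogens contribute, without treating that decrease as their share.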